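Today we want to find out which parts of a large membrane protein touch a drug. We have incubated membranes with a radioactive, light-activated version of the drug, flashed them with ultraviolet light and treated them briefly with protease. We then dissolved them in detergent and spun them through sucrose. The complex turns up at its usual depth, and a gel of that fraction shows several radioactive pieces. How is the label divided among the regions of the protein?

Most of you would scan that lane and call its total 100%. But a nicked complex can drop a whole domain in detergent and barely slow down. Sedimentation goes roughly as mass to the two-thirds power, so losing a tenth of the mass costs about 7% in speed, perhaps one fraction. That tenth could hold much of your label, and it would be sitting near the top among other labeled proteins.

So spin three matched gradients: undigested material, a labeled digest, and a digest labeled with excess competitor. Put every fraction and the pellet on gels, and detect both label and protein. An antibody will follow only the pieces it binds.

Now comes the part that matters most. Wherever you find a band that the competitor suppresses, identify it by mass spectrometry or N-terminal sequencing. Other proteins can bind your drug too, so neither competition nor position tells you whose fragment it is.

Measure each fragment where it lands. For specific labeling per unit mass, subtract the label-to-stain ratio with competitor from the ratio without. For shares, sum each target fragment's competable signal over all fractions, correcting for the proportion loaded, and divide by the target's total. If shed pieces carry a fraction f, your peak-only shares need multiplying by (1 − f). Without f, you can speak only of label recovered in the peak.

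Check your total against the undigested protein. Also label and digest purified target and load it straight onto a gel. Labeled bands seen there but absent from your peak suggest shedding, though purification can change labeling and cleavage.

Finally, map labeled and unlabeled pieces together, grouping precursors with products. Unlabeled overlaps narrow the region, but ends judged from mobility are approximate. Intensity depends on crosslinking efficiency, so it gives neither affinity nor site number, and distant regions may share a pocket.

The evidence for shedding is thin, so let these checks tell you whether your protein does it.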